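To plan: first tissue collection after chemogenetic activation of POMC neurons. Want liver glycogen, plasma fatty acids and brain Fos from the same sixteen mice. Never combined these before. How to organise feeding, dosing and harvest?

I'd remove food early in the light phase, inject two hours later and collect 90 minutes after that, taking blood and liver fresh and immersion fixing the brain. Keeping food out prevents intake differences from confounding the metabolites, whereas an overnight fast would empty the glycogen.

- Habituate to saline injections for three to five days to lower background Fos.
- Run eight mice on each of two mornings, balanced by group, with injections staggered by 15 minutes and food removal staggered to match. Give everyone, including DREADD-negative controls, CNO at 1 mg/kg i.p.
- Decapitate under brief isoflurane and collect trunk blood into EDTA on ice. Avoid injected heparin, which raises fatty acids. Spin at 2,000 g for 10 minutes at 4 C.
- Have a second person freeze pieces of the same liver lobe in liquid nitrogen within a minute, because glycogen degrades quickly. Store liver and plasma at minus 80 C.
- Fix a hypothalamic block in cold 4% PFA for 24 to 48 hours, sink it in 30% sucrose and cut at 30 µm.

If you need cleaner fluorescence for colocalisation, use terminal anaesthesia, draw cardiac blood, clamp and remove a liver lobe, then perfuse. Either way, rehearse on a surplus mouse with the tubes already labelled.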